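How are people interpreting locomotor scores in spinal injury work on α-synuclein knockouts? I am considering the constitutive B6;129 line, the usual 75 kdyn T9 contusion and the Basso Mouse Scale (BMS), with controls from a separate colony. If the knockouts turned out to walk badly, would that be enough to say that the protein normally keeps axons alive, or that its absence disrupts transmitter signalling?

Axon survival and walking move in opposite directions in that model. Knockouts keep more axons just above the lesion centre, yet fall behind controls by day 7, with a gap that reaches roughly two BMS points. You need histology as well as behaviour.

Replace the separate colony with wild-type littermates, since background could account for a difference. Score blind without drugs on days 7 and 14, and stay with standard BMS if they match.

Otherwise, follow each score with SKF-81297, which activates dopamine D1/D5 receptors, at 1 mg/kg intraperitoneally in both genotypes. Rescore blind at 15 minutes, noting sole stepping (4 or above) and movement time on and off drug. Knockout stepping briefly improves, while control scores and movement time stay unchanged.

Weak dopamine drive is only a candidate explanation, because the drug might lift any low scorer. The first thing to try is adding equally impaired wild types and randomizing both genotypes to drug or vehicle. If vehicle works equally well, suspect retesting. Equal drug gains mean general facilitation, and no gain calls for checking dose and lesion. If knockouts gain more, measure lumbar dopamine release before naming a cause.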